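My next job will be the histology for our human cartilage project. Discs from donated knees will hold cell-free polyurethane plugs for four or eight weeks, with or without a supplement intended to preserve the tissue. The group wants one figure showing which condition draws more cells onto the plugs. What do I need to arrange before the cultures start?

I need fresh discs fixed from every donor, and sections that include the articular surface. In cultured cartilage, controls can have both the most eroded surfaces and the most populated implants, so a figure showing only cells could make decline look like success. Findings vary from lab to lab and aren't established for human tissue, which means checking ours.

I'll have someone mask the labels. Beside every plug count I'll record the surface as smooth (0), missing its thin outer layer (1), moderately eroded (2) or entirely lost (3).

Then I'll compare donors within each condition and week. If higher counts accompany worse surfaces, with cells trailing from them, I'll flag erosion as a likely confound. If there's no relation, or plugs are populated next to intact surfaces, I'll look at cut-edge outgrowth and the supplement's direct effects.

I won't normalize counts to erosion, since that could bury real inhibition by the supplement. My figure will have two panels, surface grade and plug cells, to be read together at each time point.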